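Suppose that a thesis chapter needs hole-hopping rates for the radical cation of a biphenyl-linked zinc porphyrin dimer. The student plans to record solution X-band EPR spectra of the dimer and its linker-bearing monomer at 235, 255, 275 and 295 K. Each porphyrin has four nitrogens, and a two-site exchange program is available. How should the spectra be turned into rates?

Halved ¹⁴N couplings with monomer line widths reproduce the room-temperature spectrum, yet nitrogen-only exchange simulations can fit poorly. Hopping also averages unresolved proton couplings. If that modulation causes the misfit, rather than just missing static broadening, a fixed width cannot replace it. Explicit protons improve agreement, without guaranteeing truer rates. Obtain their couplings by fitting a spin-distribution model to frozen-solution ¹H ENDOR. One way to set the residual width is to refit the monomer with those couplings. Then, at temperatures where tumbling stays fast, fit each rate with the five largest isotropic proton couplings exchanged alongside nitrogen.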